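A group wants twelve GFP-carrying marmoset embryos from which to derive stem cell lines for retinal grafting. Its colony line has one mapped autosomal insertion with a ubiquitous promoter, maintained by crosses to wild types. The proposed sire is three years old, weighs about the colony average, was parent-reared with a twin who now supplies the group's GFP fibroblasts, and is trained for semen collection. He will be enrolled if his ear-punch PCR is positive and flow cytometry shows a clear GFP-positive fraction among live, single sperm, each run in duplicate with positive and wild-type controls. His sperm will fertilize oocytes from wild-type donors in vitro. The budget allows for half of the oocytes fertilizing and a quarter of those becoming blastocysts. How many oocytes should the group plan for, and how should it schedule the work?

A hemizygous sire transmits a single autosomal insertion to half of his embryos. With half of the oocytes fertilizing and a quarter of those becoming blastocysts, one oocyte in sixteen yields a carrier, so twelve require 192 on average. That number gives only slightly better than even odds of success, whereas about 260 gives nearly ninety percent, provided the assumed rates hold across donors.

The weaker assumption is that this male is hemizygous. Marmoset twins are usually fraternal and exchange cells through a shared placental circulation, and his twin is evidently a carrier. He could therefore be a wild type harbouring his twin's cells. An ear punch contains blood-derived cells, enough to give a positive PCR, and duplicates would simply repeat that result.

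Sperm cytometry is closer to the question, and its gating and controls should deal with debris, clumps and autofluorescence. However, a clear positive fraction does not establish that half of the sperm carry the insertion. If twin-derived cells also reached his germline, he could pass both tests while transmitting GFP rarely. Germline chimerism is much less certain than blood chimerism, but if only a fifth of his sperm came from the twin's cells, the average requirement would rise to 960 oocytes. Nor is the fluorescent percentage a dependable genotype count, since developing sperm share cytoplasm and then discard most of it.

The group should plan for about 260 oocytes, but stimulate no donors until digital PCR on purified sperm has compared the insertion with a single-copy autosomal reference. A ratio near one half supports enrolment, while a substantially lower one calls for another sire. Collections should then proceed in rounds of roughly fifty oocytes, stopping once twelve carrier blastocysts are in hand.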